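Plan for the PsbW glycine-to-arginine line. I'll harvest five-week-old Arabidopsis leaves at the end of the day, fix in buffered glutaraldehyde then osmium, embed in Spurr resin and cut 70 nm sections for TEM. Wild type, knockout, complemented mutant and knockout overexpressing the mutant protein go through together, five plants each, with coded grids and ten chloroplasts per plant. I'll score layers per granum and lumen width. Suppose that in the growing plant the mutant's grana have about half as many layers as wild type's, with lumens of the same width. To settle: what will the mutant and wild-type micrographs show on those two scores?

Could fixation itself distort the mutant's thylakoids? Glutaraldehyde, osmium and dehydration can shift lumen width somewhat, but all four genotypes are processed together and should share that shift. To create or erase a twofold difference in layer number, fixation would have to dismantle stacks in one genotype only. Glutaraldehyde cross-links stacks in place, and nothing here suggests such selective fragility. Coded grids guard against scoring bias, and five plant means per genotype should readily resolve a difference this large. The mutant micrographs will show about half as many layers per granum as wild type, with lumens of about the same width.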